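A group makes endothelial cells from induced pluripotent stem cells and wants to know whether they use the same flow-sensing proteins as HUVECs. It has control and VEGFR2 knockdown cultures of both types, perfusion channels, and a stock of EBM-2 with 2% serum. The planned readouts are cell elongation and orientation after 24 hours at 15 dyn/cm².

Most people would subtract the knockdown response from the control response in one medium and compare cell types. Consider what that subtraction contains.

Let Y be a channel's mean major-to-minor axis ratio, from over 500 VE-cadherin outlines across at least five fields. Set K = 1 for knockdown and M = 1 for M199, with zero denoting control and EBM-2. Then:

Y = a + bM + cK + dMK + error.

Knockdown changes Y by c in EBM-2 and by c + d in M199. For HUVECs, c is near zero despite shear-induced VEGFR2 phosphorylation, while c + d is negative with or without growth supplements. Alignment behaves similarly. Two cell types could therefore match in EBM-2 yet differ in M199.

Estimating d requires all four groups:

d = (knockdown − control) in M199 − (knockdown − control) in EBM-2.

Match cell source, shear and 2% serum, and switch media four hours before flow. Include Tie-2 knockdown, which impairs HUVECs in both. Test d for elongation and for parallel and perpendicular fractions separately. The HUVEC evidence is sparse and may not extend to stem-derived cells, so estimate d for each type.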